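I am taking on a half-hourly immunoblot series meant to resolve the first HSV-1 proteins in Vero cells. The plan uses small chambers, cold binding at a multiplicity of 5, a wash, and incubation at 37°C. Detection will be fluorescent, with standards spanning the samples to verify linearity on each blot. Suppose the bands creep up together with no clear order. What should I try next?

Most people would blame the detection range, but the standards will tell me directly that I am reading within it.

That leaves the distance between the event I control and the event I observe. When a process has several stages, sharpening the first removes only that stage's share of the timing noise. Whatever later stages contribute survives intact.

I control the release of bound virus, and I observe protein made after genomes reach the nucleus. The central half of my cells will start expressing across roughly two sampling intervals. I could easily decide that the proteins have no order when I have simply blended it away.

An acid wash is tempting, but even near-simultaneous nuclear entry leaves most of that spread, so much of it probably arises beyond the reach of any entry trick. The most effective change happens to be 39°C. More virus also reins in the leading edge, despite infection being nearly complete already.

Next, then, I would bind at a multiplicity of 20 for one hour at 4°C and wash with cold PBS. I would add one volume of ice-cold medium, immediately follow with four volumes at 42°C, and hold at 39°C alongside matched mocks. The benefit is known chiefly from a reporter, so I would confirm it against 37°C by staining cells for a native protein.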